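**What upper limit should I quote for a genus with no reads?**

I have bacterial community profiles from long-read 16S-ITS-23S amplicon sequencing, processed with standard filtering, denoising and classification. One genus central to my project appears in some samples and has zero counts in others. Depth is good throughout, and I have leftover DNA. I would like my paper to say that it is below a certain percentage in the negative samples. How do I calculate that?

**Best answer**

Quote no percentage until you have tested those samples with an independent assay. This kind of sequencing can give zero reads for a genus that makes up 10% or more of a community, even when it picks up that genus in other samples.

The familiar 95% limit for N reads, 3/N, assumes that your organism is recovered as efficiently as everything else. With relative recovery r, the limit is about 3/(N × r). Since r may be close to zero, neither good depth nor a modest safety factor protects you.

Here is the procedure, in which step 3 matters most.

1. Put a mock community through everything from extraction to classification, preferably using strains from your habitat. Confirm that each member appears. A pass applies only to those strains.
2. Classify your reads before length filtering and denoising, and search the unassigned variants and neighboring genera. An empty search still leaves failed amplification possible.
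3. Assay the leftover DNA with different primers. Use short-read 16S sequencing, or targeted qPCR paired with total bacterial qPCR, and include known positives and extraction blanks.
4. If the genus comes up clearly above the blanks, call the original result a false negative. If it does not, use the second assay's validated detection limit, as a fraction of 16S copies, for your upper limit.
5. If you cannot get confirmation, state the depth and write: "No reads were assigned to this genus. As 16S-ITS-23S sequencing can miss abundant taxa, this does not show that it was absent or rare."

Also present prevalence as a minimum, and bear in mind that losing one genus inflates the percentages of the rest.

The evidence for severe dropout is thin, and results differ among labs. Its cause and frequency are unsettled, so use steps 1 and 3 to learn whether it affects your kit.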